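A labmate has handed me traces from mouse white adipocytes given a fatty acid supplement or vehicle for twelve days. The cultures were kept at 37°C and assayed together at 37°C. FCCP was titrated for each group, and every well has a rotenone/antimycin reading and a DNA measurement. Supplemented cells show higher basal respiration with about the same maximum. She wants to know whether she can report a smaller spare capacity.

I should use the standard calculation and report the smaller spare capacity if it holds across independent cultures. Matching maxima can mislead when adipocytes adapted to 31°C are warmed to 37°C for measurement, which can hide a gain. These cells were grown and measured at 37°C, so that concern does not arise and no cooler run is needed.

I will subtract each well's rotenone/antimycin rate, divide by DNA, and compare maximal minus basal between treatments. She can then describe higher basal respiration, a similar maximum and less reserve under these conditions.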